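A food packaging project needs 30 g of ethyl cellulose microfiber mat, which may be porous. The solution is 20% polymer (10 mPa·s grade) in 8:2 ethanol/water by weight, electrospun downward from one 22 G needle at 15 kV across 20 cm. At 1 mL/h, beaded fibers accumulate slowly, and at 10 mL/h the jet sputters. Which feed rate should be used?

Try 100–150 mL/h, in a fume hood with a grounded collector. This solution spins badly at intermediate rates and then recovers, so stopping at 10 mL/h hides its most productive range. At high flow, the cone retracts into the plain needle and delivers a steady jet. Although you might expect wet splatter, the product is bead-free, porous microfibers, more uniform than those spun at 1 mL/h. The evidence covers one formulation and apparatus, so confirm by electron microscopy, and keep the fastest rate that repeatedly gives steady jetting and separate, unbeaded fibers.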